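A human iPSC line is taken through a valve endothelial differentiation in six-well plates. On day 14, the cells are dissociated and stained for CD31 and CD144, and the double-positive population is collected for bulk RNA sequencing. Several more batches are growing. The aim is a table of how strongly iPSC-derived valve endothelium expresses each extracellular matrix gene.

Both endocardial and vascular cells pass that gate. With vascular fraction f, a gene reads approximately (1 − f)E + fV, where E and V are its endocardial and vascular levels. Recovering E requires driving f toward zero.

That calls for markers that differ: CLDN5 is vascular, whereas LEPR is enriched in endocardium, valves included. NPR3 fails because it marks chamber endocardium but misses valves.

Therefore, using antibodies against extracellular epitopes, sort live CD144+ LEPR+ CLDN5− cells and exclude CLDN5+ cells. This endocardial enrichment has had little validation, so compare both fractions by qPCR before sequencing.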